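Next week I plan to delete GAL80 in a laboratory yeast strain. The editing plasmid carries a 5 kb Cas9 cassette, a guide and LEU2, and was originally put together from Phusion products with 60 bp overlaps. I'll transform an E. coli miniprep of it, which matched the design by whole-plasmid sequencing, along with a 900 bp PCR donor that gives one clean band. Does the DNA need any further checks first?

No, you can go ahead with what you have. Extra checks matter when yeast must build the plasmid from linear PCR products, particularly those longer than 3–4 kb. Such products can lack their terminal overlaps despite running at the right size, so cells may form a selectable plasmid with no Cas9. Your plasmid is already circular and its sequence is confirmed, so every junction is known to be present. The enzyme that made its parts no longer matters, and Phusion or your usual proofreading enzyme is fine for a short donor.

Purify and quantify the donor, then transform 500–1000 ng with your normal amount of plasmid. Plate on medium lacking leucine, with a no-DNA control to confirm selection. A plasmid-only plate is also useful, because efficient cutting without a donor usually leaves far fewer survivors.

Screen about eight colonies using primers outside the donor's homology arms, with the parent strain alongside. Restreak a positive, sequence across the deletion, and grow it without selection to lose the plasmid.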